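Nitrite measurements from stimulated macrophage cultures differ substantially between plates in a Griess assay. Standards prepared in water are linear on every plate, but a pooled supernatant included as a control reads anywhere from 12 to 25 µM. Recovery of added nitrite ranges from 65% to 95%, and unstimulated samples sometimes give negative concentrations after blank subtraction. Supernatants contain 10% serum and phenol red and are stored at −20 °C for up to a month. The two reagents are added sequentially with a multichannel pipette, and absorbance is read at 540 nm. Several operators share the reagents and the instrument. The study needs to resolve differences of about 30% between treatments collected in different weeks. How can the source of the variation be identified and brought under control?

The leading suspect is the mismatch between water standards and culture medium. Phenol red and serum alter background and color development, which fits the negative values and incomplete recovery. Prepare standards and blanks in complete medium from one serum lot, and use phenol red-free medium for future collections.

Operator timing probably explains much of the plate variation, because acidified nitrite and the diazonium intermediate can be lost before coupling. Standardize on 50 µL sample and 50 µL sulfanilamide for five minutes, then 50 µL NED for ten, at room temperature in the dark. Remove bubbles before reading. Measure sample background in parallel wells containing the acid but no NED.

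Storage and calibration come next. Freeze clarified supernatants in single-use aliquots at −80 °C, and compare existing standard slopes, since a wrongly diluted stock still gives a straight line. Steady control absorbance with changing slopes implicates the standards.

To separate these causes, have two operators assay the same fresh and stored pools on one day, with both standard curves and a 20 µM spike. Unequal slopes indicate matrix effects, operator differences indicate technique, and losses on reassaying frozen aliquots indicate storage. If recovery remains poor, deproteinize with rinsed 10 kDa filters.

Before resuming, aim for 90 to 110% recovery and a between-plate CV below 10%. Assay compared treatments together in triplicate, and include a reference stimulation in every week's cultures.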